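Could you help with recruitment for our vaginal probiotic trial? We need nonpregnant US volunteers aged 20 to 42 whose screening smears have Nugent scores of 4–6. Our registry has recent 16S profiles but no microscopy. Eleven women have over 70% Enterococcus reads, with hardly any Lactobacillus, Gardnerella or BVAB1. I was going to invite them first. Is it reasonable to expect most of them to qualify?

Awarding four points for missing lactobacilli and none for cocci makes them look eligible, but it treats read proportions as cell counts. Enterococcus-dominated communities, like Staphylococcus-dominated ones, most often score 0–3, so expect many of these women to screen out.

Group the registry provisionally by dominant taxon and mark those two groups as probably low. Obtain blinded smears with same-day sequencing swabs, tabulate scores for each group, and let that table guide later invitations. Evidence is too sparse to promise a precise yield, and each woman's slide must decide her eligibility.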